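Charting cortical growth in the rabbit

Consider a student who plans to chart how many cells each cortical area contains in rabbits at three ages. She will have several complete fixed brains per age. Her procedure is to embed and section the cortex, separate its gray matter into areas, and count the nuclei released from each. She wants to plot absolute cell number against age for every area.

The natural first move is to plot the counts directly. Yet cortex that is sectioned and finely dissected can yield a smaller total than cortex homogenized whole, with nothing evident until the totals are compared. That is reason to measure recovery in rabbits, at each age studied.

The student should count one cortex from every animal unsectioned, matching its boundaries and white matter treatment to the sectioned side. Matching matters greatly, because extra tissue in the reference masquerades as loss. In a few pairs per age, she should separately count the sectioned side's white matter and trimmings within the reference outline and add them to the regional sum.

Where there is no gap, she makes no correction. Where these additions close it, she corrects only for missed gray matter. Where a consistent gap persists, the first remedy to try is F = intact total / matched sectioned total, although it cannot mend losses concentrated in particular areas. She then multiplies each rabbit's counts by its own F, averages within ages, and publishes the growth curves with the raw counts and factors.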